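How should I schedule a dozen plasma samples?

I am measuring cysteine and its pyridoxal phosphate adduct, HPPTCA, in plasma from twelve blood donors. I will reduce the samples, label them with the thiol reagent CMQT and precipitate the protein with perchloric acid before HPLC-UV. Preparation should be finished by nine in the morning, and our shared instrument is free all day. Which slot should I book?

Most people would chill the tubes and inject at nine, since HPPTCA is unstable. That misses most of its signal, because leftover CMQT labels it slowly, and only after acidification. Book from two o'clock. Leave samples and calibrators acidified at room temperature for five hours, without removing CMQT, then centrifuge and inject. The HPPTCA peak climbs during that wait and stays steady for at least 48 hours, while cysteine hardly moves. These timings come from one laboratory, so check beforehand by injecting one preparation hourly and again the next day.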